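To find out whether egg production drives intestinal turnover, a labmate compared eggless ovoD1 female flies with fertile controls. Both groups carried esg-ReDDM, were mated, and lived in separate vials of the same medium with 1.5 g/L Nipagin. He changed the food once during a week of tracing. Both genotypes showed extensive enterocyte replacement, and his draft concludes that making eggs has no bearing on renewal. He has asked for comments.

The conclusion should wait until he has examined the food. Eggless females, like virgins, leave no larvae in their vials. Virgin vials can acquire a microbial slime even on preserved medium, probably because nothing churns the surface, and the same could happen here. Microbial stress can increase stem cell divisions severalfold. The two genotypes might therefore show similar renewal for different reasons, and dissecting more flies would preserve the bias.

I recommend the following steps.

1. Keep eggless females at the original density, temperature and transfer schedule, and check each day for a glossy or mucous layer.
2. If one forms, double Nipagin to about 3 g/L for both genotypes and match the solvent. Confirm clean surfaces, normal survival and normal laying by the fertile flies. Bear in mind that Nipagin itself can shift the microbiota.
3. Transfer both genotypes every day or two, shortening the interval if the layer persists.
4. Score each surface at every transfer. Set the rule for excluding slimy vials before starting, and state how many each genotype loses.
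5. Repeat the tracing, add phospho-histone H3 counts at fixed times after mating, and calculate the fertile/eggless ratio using vials as replicates.
6. Keep both genotypes under the original conditions in parallel, and compare absolute values.

If eggless renewal falls on clean food and the genotypes separate, the earlier similarity probably came from husbandry. If both are low, he should check mating, timing and whether the background responds to mating. His conclusion needs clean vials and a confidence interval that excludes a meaningful difference.

The role of larvae is an inference, and the higher dose is a practical starting point without controlled testing behind it. His pilot and parallel vials will show whether the change is useful in our fly room.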